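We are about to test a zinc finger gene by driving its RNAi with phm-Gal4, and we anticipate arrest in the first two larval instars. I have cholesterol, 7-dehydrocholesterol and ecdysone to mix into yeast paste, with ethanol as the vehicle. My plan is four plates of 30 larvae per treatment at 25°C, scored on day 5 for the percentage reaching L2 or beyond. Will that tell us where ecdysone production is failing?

Keep the plates, but make L3 your endpoint. Under broad pathway weakening, both sterols bring most larvae to a small L2, probably through residual activity, and some get there on vehicle. Your score could make that look like a cholesterol supply problem.

Confirm that ecdysone gives efficient L3 rescue. Then compare each sterol's L3 gain over vehicle with ecdysone's gain, allowing for plate variation, and follow the cholesterol animals further. Suspect supply if they develop normally. Report extra small L2 larvae as partial compensation that leaves the faulty step unidentified.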